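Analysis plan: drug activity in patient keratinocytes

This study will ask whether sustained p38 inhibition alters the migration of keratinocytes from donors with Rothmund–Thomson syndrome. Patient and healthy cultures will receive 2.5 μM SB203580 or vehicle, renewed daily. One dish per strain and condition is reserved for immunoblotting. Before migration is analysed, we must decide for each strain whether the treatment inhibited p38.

Most laboratories would first probe phospho-HSP27 (Ser82), check that it falls in healthy cells, and apply the same test to the patients. We will not base the decision on it, because other kinases can phosphorylate that site. In Rothmund–Thomson fibroblasts it can persist despite p38 blockade while responding as expected in normal fibroblasts. That evidence is sparse and may not extend to keratinocytes, so we will examine MK2, which p38 phosphorylates directly, and test HSP27 against it.

1. We will harvest vehicle and drug dishes of every strain together, while the cells are young and dividing, because senescence can alter p38 activation.
2. We will run gels that separate the 45–50 kDa region clearly and probe for total MK2, with a loading control well outside that range.
3. We will locate the slower, activated band using cells given 30 μM anisomycin for 45 minutes. A phosphatase-treated aliquot will distinguish it from an isoform.
4. We will score a strain as inhibited when its vehicle lane shows a doublet and its drug lane loses the upper band while retaining the lower. This is the deciding criterion.
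5. We will report upper/(upper + lower) intensity for each lane descriptively, since no cutoff has been validated.
6. We will record a missing vehicle doublet as inconclusive. If the upper band persists under treatment, we will check the drug stock and dosing records.
7. Where lysate permits, we will also probe phosphorylated and total HSP27. We will adopt this readout for later monitoring only in strains where it agrees with MK2 under daily dosing.

A strain that loses activated MK2 but keeps phospho-HSP27 will enter the migration analysis as inhibited, with its dose unchanged. Phospho-p38 will play no part in scoring, because SB203580 blocks the enzyme's activity and need not reduce its phosphorylation.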